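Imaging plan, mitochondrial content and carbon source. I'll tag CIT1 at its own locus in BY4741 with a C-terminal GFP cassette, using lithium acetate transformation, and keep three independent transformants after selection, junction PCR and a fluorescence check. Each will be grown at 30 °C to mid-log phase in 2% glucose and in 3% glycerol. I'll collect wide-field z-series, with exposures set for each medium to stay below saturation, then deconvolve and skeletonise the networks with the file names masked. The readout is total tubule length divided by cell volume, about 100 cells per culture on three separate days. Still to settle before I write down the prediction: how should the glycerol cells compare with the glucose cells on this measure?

Glycerol cells should have more tubule per unit cell volume. In 2% glucose, yeast mainly ferment and repress mitochondrial biogenesis, leaving a fairly sparse network. Growth on glycerol requires respiration, and the network becomes longer and more branched around the cell cortex.

One thing to weigh is that CIT1 is itself glucose-repressed, so the marker will be several times brighter in glycerol. If the readout were total fluorescence, that would mix up Cit1 expression with mitochondrial content. For it to distort length, though, the glucose tubules would have to be so dim that substantial stretches dropped out of the skeleton. Cit1 is an abundant matrix enzyme, and its GFP fusion still outlines the network in glucose. Exposures are set separately for each medium, and skeletonisation reduces a detected tubule to its centre line whatever its brightness. The expression difference should therefore have little effect compared with the real expansion of the network. Dividing by cell volume also allows for the glycerol cells tending to be smaller.

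Prediction to record: tubule length per cell volume will be clearly higher in glycerol, by about twofold as a rough estimate, with visibly more branching. The direction should be the same in all three transformants and on all three days. I'll compare the media using culture means, paired by transformant and day.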